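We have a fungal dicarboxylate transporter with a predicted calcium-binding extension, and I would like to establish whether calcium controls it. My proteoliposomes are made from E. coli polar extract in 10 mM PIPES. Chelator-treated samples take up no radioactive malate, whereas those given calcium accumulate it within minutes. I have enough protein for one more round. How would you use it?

Repeat the experiment with magnesium present from reconstitution through washing, holding it at about 1.5 mM free with and without calcium. Chelate with EGTA, since EDTA binds magnesium strongly, and match the pH. Also prepare and test a version lacking the extension.

Your lipids are anionic and your buffer has little salt, so removing divalent cations may disable the vesicles themselves. Calcium would then restore uptake for any working transporter. Regulation is supported only if the full-length protein still responds in magnesium while an active, extension-free version does not.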